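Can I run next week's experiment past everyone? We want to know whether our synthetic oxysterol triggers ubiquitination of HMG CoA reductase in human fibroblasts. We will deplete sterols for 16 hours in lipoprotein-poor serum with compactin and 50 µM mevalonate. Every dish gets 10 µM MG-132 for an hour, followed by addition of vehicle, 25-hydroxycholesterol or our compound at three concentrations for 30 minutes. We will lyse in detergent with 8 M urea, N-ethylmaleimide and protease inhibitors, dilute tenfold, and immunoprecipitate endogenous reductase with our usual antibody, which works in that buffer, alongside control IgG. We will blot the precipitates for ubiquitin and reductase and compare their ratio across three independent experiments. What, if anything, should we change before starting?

Let us follow the reductase through your protocol. Sixteen hours in lipoprotein-poor serum with compactin should leave the cells with abundant, stable enzyme. An active sterol then promotes its binding to Insig, which brings in the ubiquitin ligases. That happens within minutes, so a 30 minute treatment is reasonable, and MG-132 added beforehand should preserve the modified protein.

The mevalonate deserves a thought, because 50 µM is far below the amount used to drive maximal degradation. However, the nonsterol product involved, geranylgeranyl pyrophosphate, mainly assists removal of reductase from the membrane after ubiquitination. You are measuring the earlier step, so I see no reason to add more.

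Could MG-132 exhaust free ubiquitin or raise the background? Prolonged treatment can, but ninety minutes in total is modest, and every dish receives it. The vehicle lane will show the background, while 25-hydroxycholesterol will show whether the machinery can still respond. That also makes a negative result with your compound interpretable at the doses tested.

Next, ask whether the ubiquitin smear might belong to another protein. This would be a serious worry in a gentle lysate, where binding partners come down too. Here, 8 M urea should separate them, and together with N-ethylmaleimide it should stop deubiquitinases from stripping the chains. Dilution leaves 0.8 M urea, in which your antibody works, and control IgG will reveal nonspecific sticking.

Finally, consider the ratio. Unequal recovery could imitate a change in ubiquitination, but blotting the same precipitates for reductase accounts for that. Heavy modification may move some protein out of the main band, which would enlarge a real effect without creating one from nothing. Read the ratio as a relative measure. Antibody heavy chain runs near 50 kDa, well below reductase at about 97 kDa and the smear above it, so it should not interfere.

I would run the experiment as written, taking care only to quantify exposures in which neither signal is saturated. Whether your oxysterol is active remains open, but I am quite confident that this design can tell you.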